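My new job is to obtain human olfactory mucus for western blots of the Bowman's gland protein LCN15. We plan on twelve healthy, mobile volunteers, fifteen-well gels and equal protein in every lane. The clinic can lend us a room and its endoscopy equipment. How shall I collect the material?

Equal loading means that the target competes for space with every other protein I pick up. When the source is a small area surrounded by other secreting tissue, a generous harvest may consist mainly of the surroundings, however carefully I aim.

A sponge guided into the olfactory cleft probably suffers in this way, soaking up respiratory mucus around the deep olfactory patches. I'd get faint or empty lanes and might blame the antibody.

So I'll use a head-down lavage, which on limited evidence gives roughly tenfold more LCN15 per unit protein despite its lower protein concentration. Each volunteer will kneel, forehead on the floor, with 1 mL of 37°C saline in one nostril for a minute, then stand and let it drain into a tube. That goes straight into liquid nitrogen and then to −80°C. I'll start at 2 µg per lane and adjust with a dilution series.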